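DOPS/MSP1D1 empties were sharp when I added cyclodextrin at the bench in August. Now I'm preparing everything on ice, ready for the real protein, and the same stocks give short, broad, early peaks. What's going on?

The ice is my first suspect. DOPS stays fluid at 0 °C, but that is not enough. Cyclodextrin strips detergent very quickly, and in the cold the lipid and scaffold probably cannot reorganise fast enough to form proper discs. You then get fewer good discs and larger, irregular particles that elute early.

Make two batches of empties from one mix, one on ice and one at about 30 °C, and compare their A280 traces.

1. If only the warm one is sharp, temperature is responsible. Prewarm the lipid, detergent and MSP at 30 °C for 5 minutes, mix in the cyclodextrin, and keep it there for 10 to 15 minutes before chilling. Don't count on a longer, cooler incubation instead.
2. If both are poor, suspect the DOPS stock, which may have aged since August or come out of solution. Warm it until completely clear, and replace it if that doesn't help.
3. If fresh lipid also fails, check whether you have switched to the protein's buffer. Calcium or magnesium can aggregate PS, and extra detergent needs extra cyclodextrin, about mole for mole.

Keep the real protein on ice and add it just before the prewarming. Many proteins tolerate that brief warming, but check activity on an aliquot. If yours doesn't, use the lowest temperature that gives a sharp peak and retains activity, or remove detergent slowly with Bio-Beads overnight at 4 °C. Adding cyclodextrin in portions over an hour at 10 to 15 °C might also work, but is uncertain, so try it on empties. Get sharp empties in the final buffer before committing any protein.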